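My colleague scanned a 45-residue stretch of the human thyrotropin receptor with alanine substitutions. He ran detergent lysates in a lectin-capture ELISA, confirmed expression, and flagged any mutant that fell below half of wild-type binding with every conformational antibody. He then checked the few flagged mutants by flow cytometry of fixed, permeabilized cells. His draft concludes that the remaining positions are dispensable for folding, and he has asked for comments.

Screening by ELISA and confirming only the failures is routine, but it cannot reveal defects that the ELISA missed. Mutants that bind well after solubilization and capture may look globally misfolded in cells, potentially reversing the verdict on this stretch.

He should stain the passing mutants too, subtract mock signal, normalize to wild type, and apply his same cutoff. Reproducible conflicts should be called format-dependent and checked against surface delivery. For now, his draft can claim retained binding in captured lysates, but it must leave folding tolerance open.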